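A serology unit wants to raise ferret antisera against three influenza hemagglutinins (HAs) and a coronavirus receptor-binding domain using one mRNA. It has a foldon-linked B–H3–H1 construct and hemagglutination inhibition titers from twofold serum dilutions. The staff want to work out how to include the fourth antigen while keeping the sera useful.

An inhibition titer reflects antibodies raised against HA as the animal's cells actually present it. In a fusion, that presentation can depend on position. An upstream domain can weaken responses to B HA, and sometimes its neighbor, despite flanking foldons and long linkers. Only the first antigen has nothing upstream, so B belongs directly after the signal peptide, and the newcomer belongs last.

This premise comes from limited mouse evidence, so check every strain in ferrets. Each dilution step doubles the titer, so a mean log2 difference d, new minus original, gives the titer ratio 2^d.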